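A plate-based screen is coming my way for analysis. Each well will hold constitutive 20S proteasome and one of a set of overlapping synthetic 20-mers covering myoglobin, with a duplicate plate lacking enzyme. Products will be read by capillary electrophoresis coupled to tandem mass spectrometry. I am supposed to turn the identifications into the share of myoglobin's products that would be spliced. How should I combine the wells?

Every tile brings artificial ends, so summing wells would exaggerate splicing. About half of distinct end-bearing products register as spliced, against an eighth of interior ones.

Subtracting the duplicate plate misses false splices cut from impurities, so I will also exclude junctions present in faulty starting chains and confirm key hits with independently resynthesized tiles. Using one minimum length, I will split products by whether any part contains their tile's first or last residue. I will report each group's spliced fraction and use the interior one to discuss myoglobin.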